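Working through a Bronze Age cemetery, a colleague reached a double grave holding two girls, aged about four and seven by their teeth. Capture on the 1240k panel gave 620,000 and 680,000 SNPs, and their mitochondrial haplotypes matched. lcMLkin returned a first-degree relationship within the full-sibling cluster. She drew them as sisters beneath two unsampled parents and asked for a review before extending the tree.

Her reading is right, and she can carry on. A sibling call needs further confirmation when the pair could also be parent and child, as with two adult women of one maternal line. In that setting, lcMLkin can overestimate k0, the share of the genome with no allele identical by descent, and merge two generations even with good data. Shared segments and mismatch profiles along the chromosomes are then used to tell the two apart.

These girls died at about four and seven. Neither could have had a child, so that alternative is already excluded, and imputing their genomes to exclude it again would add nothing to this decision.

The remaining work is the ordinary sequence. First, she should record the usual quality information, including contamination estimates, overlapping SNP count and the skeletal element sampled from each girl.

Second, she should report the kinship coefficient and k0 alongside the dental ages. Full siblings are expected to have values near 0.25 for both statistics, with some natural scatter. The matching mitochondrial haplotype fits their having one mother.

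Third, she should keep the girls in one generation under the same couple. Any candidate for either parent must be a first-degree relative of both girls, and the mother should carry their mitochondrial haplotype. Each such link to an adult will need its own assessment. Neither girl can have descendants in the tree.

Fourth, she should compare the predicted relationships with the rest of the cemetery. The sisters should be related to the same people at the same degrees, allowing for chance variation among distant kin. A grandparent, aunt or uncle should be second degree to both.

Finally, she should look at runs of homozygosity, as for any pedigree, because closely related parents would alter the expected sharing. The pair can be entered as full sisters.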